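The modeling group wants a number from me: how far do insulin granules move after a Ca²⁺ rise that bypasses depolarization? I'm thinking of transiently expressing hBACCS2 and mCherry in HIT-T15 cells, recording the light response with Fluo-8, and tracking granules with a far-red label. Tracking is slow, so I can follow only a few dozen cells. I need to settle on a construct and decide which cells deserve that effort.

My granule estimate depends on delivering a decent Ca²⁺ rise. Choosing the reddest cells would undermine it, because HIT-T15 cells with more hBACCS2 respond less, and their usable Orai is limiting. I could mistake a weak stimulus for granules that ignore Ca²⁺. Supplying human ORAI1 from the actuator's own transcript lets many cells respond, whether dim or bright. I'll therefore transfect hBACCS2-IRES-ORAI1-IRES-mCherry, set my expression window from Fluo-8 ΔF/F at 100 s, and track granules in cells from that window.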